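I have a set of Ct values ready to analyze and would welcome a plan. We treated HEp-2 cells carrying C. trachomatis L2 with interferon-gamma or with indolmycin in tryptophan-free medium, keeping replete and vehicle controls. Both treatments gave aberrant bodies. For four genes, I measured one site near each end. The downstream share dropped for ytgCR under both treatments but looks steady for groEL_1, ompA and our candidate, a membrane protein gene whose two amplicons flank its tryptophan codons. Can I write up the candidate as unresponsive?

An unchanged 3′:5′ ratio is informative when the same samples show polarity in a transcript known to respond. That assurance can be missing in cultures given only tryptophan-free medium, where aberrant bodies and strong trpRBA induction can appear without ytgCR polarity. You used two harsher treatments, and ytgCR responded to both, so go ahead with the standard analysis.

1. Confirm that each primer pair is 95–105% efficient and gives one product. Check that the controls without reverse transcriptase show negligible DNA and that your Ct values lie within the standard curves.

2. Average the technical wells, then calculate 2^(Ct5′ − Ct3′) for every gene in every biological replicate. Both sites are measured in the same cDNA, so this ratio needs no separate reference gene.

3. Divide each treated ratio by its matched replete ratio. Also compare indolmycin with tryptophan-free medium plus vehicle to isolate the drug's contribution. Use these measured baselines, since an untreated ratio need not equal one.

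4. Run the statistics on the Ct differences, and convert the estimates and confidence limits to fold changes. The candidate's interval tells readers how large a decrease you could have missed.

5. Plot all four genes together. The ytgCR drop shows that the treatments could produce polarity within a gene, while steady groEL_1 and ompA ratios argue against a general loss of downstream RNA, provided the amplicons are similarly spaced.

If the candidate's interval is narrow and includes no change, write that it showed no detectable polarity under interferon-gamma or indolmycin conditions that polarized ytgCR. Give the doses, timing and amplicon positions, because the conclusion applies to those. The result is biologically reasonable, as even a run of three tryptophan codons does not guarantee a response. You do not need another starvation experiment to report it.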